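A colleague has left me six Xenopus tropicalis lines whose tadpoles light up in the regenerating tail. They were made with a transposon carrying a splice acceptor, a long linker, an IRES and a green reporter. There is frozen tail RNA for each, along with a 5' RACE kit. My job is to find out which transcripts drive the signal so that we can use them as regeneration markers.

The usual first move would be to prime in the linker and spare the reverse transcriptase a folded IRES. But do I know that the linker survives splicing? Green tails only tell me that the reporter does. A cryptic acceptor just ahead of its start codon would erase my primer sites, leaving blank lanes or a scarce, correctly spliced product that I would mistake for the main one.

I will reverse transcribe from about 250 bases into the reporter's coding region, then nest antisense primers near 150 and 75. Even surprisingly short bands will go for sequencing, since they may be exactly what I need.

In each trace, I will walk back from the reporter until the vector stops matching and align only the sequence beyond that point. A convincing join will pair a frog splice donor with a position immediately after a vector AG. Genomic flanking PCR will check location and orientation.

I am inferring this risk from slim evidence outside frogs. If the mature messages prove to keep the linker, I can prime there later.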